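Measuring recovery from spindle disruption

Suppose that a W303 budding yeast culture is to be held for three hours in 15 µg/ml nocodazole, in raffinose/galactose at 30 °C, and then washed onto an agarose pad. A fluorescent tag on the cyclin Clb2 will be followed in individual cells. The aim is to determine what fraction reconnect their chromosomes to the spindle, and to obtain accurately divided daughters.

Clb2 loss cannot establish reconnection. In this strain and protocol, over half the cells that degrade Clb2 completely begin while Mad2, a checkpoint protein that gathers on unattached chromosomes, remains in foci. Film Mad2-GFP alongside Clb2-mCherry, include drug-free controls, and score foci when each cell's sustained decline begins.

To reduce missegregation, express extra Mad2 or use APC-A, a mutant that weakens activation of cyclin destruction. Both delay mitotic exit, and neither is known to abolish errors. APC-A leaves many nuclei undivided, while extra Mad2 hides the foci, so judge either remedy by scoring chromosome segregation.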